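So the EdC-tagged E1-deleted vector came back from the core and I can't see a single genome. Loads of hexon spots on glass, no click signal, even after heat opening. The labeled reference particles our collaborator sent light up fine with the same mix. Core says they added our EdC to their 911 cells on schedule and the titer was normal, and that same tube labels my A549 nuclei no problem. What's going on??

Most likely the genomes never got labeled. EdC labels adenoviral DNA poorly in 911 and 293 cells even though the virus replicates, possibly because their kinases activate it inefficiently. A549s use it well, so they only prove the tube is good.

I'd remake the vector with 5-vinyl-2′-deoxyuridine (VdU). Detect it after fixation with 50 µM acridine orange-6-methyl-tetrazine (AO-6MT) in PBS for four hours at 37 °C, without copper or heat opening. This probe intercalates, greatly speeding the reaction, whereas ordinary tetrazine dyes may show nothing. It overlaps with GFP, so stain hexon in far-red.

Before ordering another prep, label infected 911s from 16 to 20 hours after infection with 50 µM VdU, 2.5 µM EdC or 2.5 µM EdU, looking for viral replication centers. Include no-label and A549 controls.

- If VdU works, titrate up to 50 µM, checking infectious yield, and label from four hours after infection until harvest.
- If EdU works, you could keep your copper click. Pilot 0.5, 1 and 2.5 µM, checking both particle signal and infectivity, since heavy labeling can reduce yield.
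- If EdC works after all, suspect the production conditions. Check the final concentration, whether the medium contained competing nucleosides, and whether label stayed present throughout viral DNA replication.
- If nothing labels the 911s, test VdU in 293s.

Ask your collaborator which cells and label produced the reference, bearing in mind that ordinary A549s won't propagate your E1-deleted vector. Have the core fix a coverslip from the next production run and click it before purifying. The current batch can't be labeled afterward, but remains usable for transduction.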